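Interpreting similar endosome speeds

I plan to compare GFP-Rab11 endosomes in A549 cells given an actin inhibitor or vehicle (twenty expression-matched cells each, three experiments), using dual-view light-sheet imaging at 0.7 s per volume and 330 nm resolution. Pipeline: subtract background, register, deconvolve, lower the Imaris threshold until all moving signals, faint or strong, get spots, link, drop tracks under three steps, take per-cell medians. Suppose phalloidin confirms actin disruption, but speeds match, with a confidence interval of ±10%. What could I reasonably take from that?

I first wonder which endosomes make it into the medians. Dim spots could drop out between frames, so removing short tracks might favour bright ones. But the threshold is set to include faint moving signals, three steps require only about two seconds of detection, and expression is matched. To hide a substantial effect, the discarded spots would have to be both numerous and differently sensitive to the drug. Nothing here suggests that.

Could the low threshold instead fill both groups with false tracks and force agreement? Random noise seldom links through four consecutive volumes with a sensible search radius, so the length filter works in my favour. An endosome travelling at roughly 1 μm/s moves 0.7 μm per volume, which is trackable where spots are well separated. Mislinking is likelier in the crowded perinuclear region, but errors common enough to dominate the medians should be apparent when tracks are overlaid on the movies.

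I also keep in mind what a median at this frame rate measures. It blends runs and pauses, so changes confined to brief bursts or a small subset could go unseen. A general slowing or acceleration would still show.

With phalloidin confirming that the drug worked, I'd take this as an informative negative result: actin disruption changes the typical speed of trackable Rab11 endosomes by no more than about 10% under these conditions. Intact actin appears largely dispensable for that speed. This fits mainly microtubule-driven transport, though it doesn't prove it or exclude roles for actin in tethering, sorting or fusion.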